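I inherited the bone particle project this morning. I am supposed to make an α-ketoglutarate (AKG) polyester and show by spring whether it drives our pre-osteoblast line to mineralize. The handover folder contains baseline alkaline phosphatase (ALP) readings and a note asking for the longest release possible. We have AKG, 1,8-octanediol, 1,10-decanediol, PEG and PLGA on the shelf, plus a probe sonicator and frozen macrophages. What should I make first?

The note points toward decanediol, but I need to consider everything the cells will receive. They take up AKG polyesters far more readily than PLGA, and half the molecules released are diol. Decanediol particles can push ALP down and stimulated macrophage cytokines up. Octanediol particles tend to promote differentiation and leave those cytokines largely alone. Since the direction of the effect is at stake, I will choose for tolerability and start with octanediol. PEG would only partly offset the wrong choice.

I will melt 2 g each of AKG and octanediol, an equimolar mixture, and keep it stirring under vacuum at 120 °C for 36 hours. It needs no catalyst and should reach roughly 11–12 kDa. A second flask will also get 2 g of 6 kDa PEG for stronger activity. I want about 13% incorporated by weight, judged by proton NMR near 3.65 ppm, because too much would make it dissolve in water.

The plain product gets precipitated from dichloromethane into methanol, and the PEG product from methanol into water. For particles, I will disperse 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. One portion gets homogenized to about 1 µm, and another gets two minutes with the probe to go roughly tenfold smaller. After evaporation and washing, I will titrate in 24-well plates around 60 µg and 20–30 µg per well, respectively. I expect the small ones to do better.

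Dividing µg/mL by 256 gives my maximum octanediol concentration in mM for the diol-only control. That may understate exposure inside cells, so the finished particles must prove themselves. They need higher ALP and mineralization than that control, untreated cells and size-matched PLGA. I will also test macrophages with and without lipopolysaccharide.

The evidence is narrow and diol toxicity is only the probable explanation, so I will include a decanediol comparator and measure AKG release myself.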